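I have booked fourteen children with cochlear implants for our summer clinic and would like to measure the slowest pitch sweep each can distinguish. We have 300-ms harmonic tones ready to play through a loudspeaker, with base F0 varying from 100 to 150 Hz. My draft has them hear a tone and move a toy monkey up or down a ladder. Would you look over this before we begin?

Above all, have children pick the odd sweep among sounds covering one F0 range. With the ladder, high sounds will send the monkey upward despite your varying base, sometimes even on steep falls.

Within a trial, run every sweep between one base and base × 2^(rate × 0.3). Give a reference in either direction, then a repeat and a reversal, randomly ordered, with 300-ms pauses and levels within ±3 dB. Ask which changed. This tests discrimination rather than direction naming.

Rehearse at 11 octaves/s until 16 of 20 are correct. Shuffle doubling rates from 0.17 to 11, ten trials each per direction, then bracket each child's transition. Anticipate thresholds around 2.5, though support is limited and children vary widely.

Fit each direction's accuracy with a Weibull on log rate, using loose Gaussian priors (lapses 0 ± 30%, floor 50 ± 10%) to accommodate low plateaus. Take threshold where the inverse-normal transforms of both fitted accuracies total 0.77, or mark it unmeasurable. Confirm that steep falls hold up and that base F0 does not push the two directions oppositely.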